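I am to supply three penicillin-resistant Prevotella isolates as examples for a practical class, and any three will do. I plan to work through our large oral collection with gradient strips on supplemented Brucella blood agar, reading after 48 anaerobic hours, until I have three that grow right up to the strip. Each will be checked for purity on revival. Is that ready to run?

Contamination could mimic resistance, but the purity checks take care of it.

I would be accepting a quick test's verdicts unconfirmed, and a test that overlooks positives spoils any claim about how many there are. Strips can read penicillin minimum inhibitory concentrations too low in fastidious anaerobes, for unknown reasons, which makes their resistance rates probable underestimates.

That matters only if I count, or rely on a susceptible call, and I am doing neither. A low reading might make me pass over a usable isolate, costing another plate. It cannot make a susceptible one grow up to the strip. I will go ahead as planned, stop at three, and leave the rejected isolates without retesting.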